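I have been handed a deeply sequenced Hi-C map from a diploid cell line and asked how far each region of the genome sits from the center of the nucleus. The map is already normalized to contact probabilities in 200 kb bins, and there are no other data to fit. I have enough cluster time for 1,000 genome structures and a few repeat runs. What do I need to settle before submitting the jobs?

The interchromosomal cutoff matters most, and I will lower it in stages to about 0.002. Stopping at 0.008 looks generous but still distorts radial positions. A contact at 0.002 occupies only 1,000 × 0.002 = 2 structures, which tempts me to call it noise. Yet such contacts are so plentiful that together they put the chromosomes in place, so I will keep them. That value rests on idealized simulations, and my library contains ligation noise, so I should check the resulting positions against imaging or lamin DamID.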